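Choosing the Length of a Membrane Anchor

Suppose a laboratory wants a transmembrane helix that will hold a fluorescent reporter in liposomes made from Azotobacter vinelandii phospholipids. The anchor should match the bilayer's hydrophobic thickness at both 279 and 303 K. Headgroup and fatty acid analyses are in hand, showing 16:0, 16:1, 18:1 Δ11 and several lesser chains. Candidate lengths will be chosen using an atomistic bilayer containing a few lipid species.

Build the bilayer with the extract's overall saturated fraction, and use oleoyl (18:1 Δ9) for its unsaturated chains in place of native Δ11. A model limited to the leading native chains lacks the irregularity that minor chains supply, so it can become too ordered and thick when cold, favoring too long an anchor. Moving the double bond toward the middle of the chain restores some disorder.

To obtain the saturated fraction, divide the mole-weighted number of saturated chains by the mole-weighted number of all chains, counting four per cardiolipin. If the target is 35% and all lipids have two tails, 70% can be palmitoyl-oleoyl and the other 30% dioleoyl. Distribute these to match the headgroups.

This compensation has not worked uniformly across laboratories. Before choosing a helix, compare area, thickness and trans dihedral fraction with a full-composition simulation at several temperatures, replicating the coldest for microseconds. Both values and slopes should agree closely. Then read off the hydrophobic thickness, allowing about 0.15 nm per helical residue. To learn which lipids gather around the anchor, use the full composition.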